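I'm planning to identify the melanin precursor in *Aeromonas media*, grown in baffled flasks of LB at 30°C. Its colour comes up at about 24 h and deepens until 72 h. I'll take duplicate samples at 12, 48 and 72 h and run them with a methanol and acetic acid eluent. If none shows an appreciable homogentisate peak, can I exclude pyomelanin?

**Best answer:** Look at the long gap between your first two samples. Anything that both appears and is cleared within an unobserved interval leaves a flat record. If you examined rat brains only before and a day after injecting tiny fibrin clots, you could find none either time, although they had blocked vessels in between before clearing by an undetermined route.

Your 36-hour gap can swallow the entire homogentisate pulse, probably because the compound oxidizes rapidly while its products keep building pigment. Three negative time points would look persuasive, yet a true pyomelanin producer gives just that pattern, so you couldn't exclude it.

Take a sample as soon as browning is visible. In this system, homogentisate is highest then, around 24 h, and very low at 12 and 36 h. Replace your late samples with ones bracketing the onset, no more than 12 h apart. Acidify each cell-free supernatant with 100 µL of glacial acetic acid per mL, monitor at 290 nm, and verify any peak by spiking.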